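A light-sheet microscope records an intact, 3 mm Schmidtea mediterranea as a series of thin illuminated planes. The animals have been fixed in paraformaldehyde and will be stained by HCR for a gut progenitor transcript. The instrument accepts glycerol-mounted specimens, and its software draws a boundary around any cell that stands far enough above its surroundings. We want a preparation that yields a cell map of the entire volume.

Above background, a cell's recorded intensity is roughly the product of four terms: probes bound, fraction retained through washing, fluorescent hairpins per probe, and light recovered per fluorophore. Changing the microscope affects only the last, so the staining must supply the others.

Binding and amplification require reagents to enter fixed tissue. Proteinase K, the customary aid, extends labeling inward but barely brightens cells, and SDS does neither. DEEP-Clear S1 markedly improves both reach and brightness, with no further gain from digestion. It may extract lipids and loosen tissue, although that is unproven. Therefore, reduce the fixed worms, store them in methanol, rehydrate, bleach in formamide/peroxide, and then **incubate in S1 for 30 minutes at 37°C**. Wash in SSCT (5× SSC, 0.1% Triton X-100). Prehybridize for 30 minutes and hybridize with 10 nM probes for two hours, both at 37°C.

Retention depends on stringency. **Run four 30-minute washes in HCR wash buffer at about 23°C**, and expect around threefold more signal than at 37°C. Because unwanted probe may also remain, include a no-probe sample and a biological negative lacking the target cells.

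To build the fluorescent polymers, rinse in SSCT, equilibrate in amplification buffer, and leave overnight at room temperature with 60 nM of each hairpin. Wash for over an hour in SSCT, post-fix for ten minutes in 4% paraformaldehyde, quench for ten in 0.125 M glycine, and wash again.

Finally, a zero in any term cancels the rest. **Scale S4 abolishes HCR fluorescence**, so use 80% glycerol here. Extra clearing in S2 offers no clear benefit.

The support for these choices comes from one laboratory and concerns signal quality. Verify your map by viewing individual interior planes, graphing cell intensity against depth at constant settings, and counting the deepest region manually.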